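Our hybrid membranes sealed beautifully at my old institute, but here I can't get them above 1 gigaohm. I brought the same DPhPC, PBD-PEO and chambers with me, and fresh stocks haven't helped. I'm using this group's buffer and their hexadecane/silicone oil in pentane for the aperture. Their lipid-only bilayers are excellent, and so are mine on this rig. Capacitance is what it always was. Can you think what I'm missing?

I'd suspect the silicone oil, assuming your old pretreatment didn't contain it. Pure DPhPC seals with or without it, but DPhPC/PBD-PEO hybrids can leak when it's there. The oil stays at the rim after the pentane evaporates and may disturb the seal or polymer packing without changing the capacitance, though the mechanism is uncertain. Your good lipid-only membranes largely clear the rig and chambers, but not the oil.

I'd work through it in this order:

1. Go back to your old pretreatment, or use 1% hexadecane in pentane, about 2 µL per side, dried for ten minutes. Refolding leaves the old oil in place, so use a new film and a thoroughly cleaned chamber, because silicone is hard to remove. Take a clean syringe and fresh pentane too, and keep any silicone grease away from the hole.
2. If it still leaks, make your old buffer in clean glassware. Differences in salt, pH or additives can affect the PEO layer and how the monolayers spread.
3. If neither helps, compare the spreading solvent and room temperature with your old conditions. Warm the stock to room temperature, check that it is fully dissolved, and allow longer for evaporation before folding.

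Not every PBD-PEO blend need behave alike, so check yours. The quickest convincing test is to fold three hybrids with each pretreatment on separate new films, using the same stock and buffer on the same day. If only the silicone-free ones seal, you have your answer, and you can use hexadecane alone for your lipid controls too. Should you need data before it's resolved, lower the polymer fraction until the seal returns.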